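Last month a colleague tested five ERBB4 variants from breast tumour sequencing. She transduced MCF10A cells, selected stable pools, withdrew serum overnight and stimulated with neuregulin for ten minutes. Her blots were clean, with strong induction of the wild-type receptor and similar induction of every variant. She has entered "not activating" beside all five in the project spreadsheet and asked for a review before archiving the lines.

The blots are sound, but the entries should be changed to "undetermined", with a note that only acute stimulation was tested. Even a strongly transforming variant can resemble wild type in this protocol, and good wild-type induction does not exclude that. The most important correction is to examine the receptor after the same long EGF withdrawal used to assess growth.

1. Return to early-passage pools and check ERBB4 levels. Wild-type expression can fade over months in EGF medium despite selection.
2. Seed the five variants, wild type, vector and the known activating variant S303F in complete medium, leaving space for eight days of growth.
3. On the following day, day 0, wash and change to medium lacking EGF. Retain 10% serum and the other supplements.
4. Give half the wells 50 ng/mL neuregulin-1β throughout, and leave the rest without it. Use one feeding schedule.
5. Harvest on day 8 and probe for phospho-ERBB4, total ERBB4 and a loading control. For support, add phosphorylated EGFR, ERBB2, ERBB3, AKT and ERK.
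6. Divide each variant's phospho/total ratio by the wild-type ratio from the matching medium. Present total receptor too, because withdrawal may shift it.
7. Alongside, seed 2,000 cells per well in 96-well plates and use the same media. Divide day 8 viability by day 0 viability, then normalise to wild type, which itself promotes growth with neuregulin.

She can enter "activating" wherever phosphorylation is reproducibly higher than wild type, ideally with greater growth. Negatives count only in runs where S303F stands apart. Even those deserve a second model, such as IL3-deprived Ba/F3 cells, because activity often depends on the host cell.

The eight-day schedule rests on limited evidence and comes with no fixed cutoff. It may favour cells that rely on ERBB4, but that explanation is unproven. Sampling S303F and wild type on several days would let her check the timing herself.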